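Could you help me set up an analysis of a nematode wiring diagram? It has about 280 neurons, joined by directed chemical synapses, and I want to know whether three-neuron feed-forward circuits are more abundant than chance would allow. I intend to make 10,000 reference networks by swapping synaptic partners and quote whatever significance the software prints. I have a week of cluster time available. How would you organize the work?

Most people quote a single run, but that hides how much the answer depends on the seed. In a bacterial transcription factor network, edge-switching runs as large as yours can yield z-score p-values that differ by many orders of magnitude. For a neural network, let a comparison decide whether the result is stable.

Launch four differently seeded runs of 10,000, holding each neuron's incoming, outgoing and reciprocal connection numbers fixed. Keep every network's subgraph counts.

Find out what your software means by abundance, too. A circuit's count and its concentration, meaning its fraction of all connected triplets, can move in opposite directions. Calculate a p-value for each as the proportion of reference networks reaching your observed value.

Then overlay the runs' histograms and compare their means, standard deviations and verdicts. My first response to a mismatch would be more swaps between samples and another comparison, with any lasting mismatch reported as unresolved.

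Book the cluster for all four runs, and publish the p-value range for count beside the range for concentration, each under its own name.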